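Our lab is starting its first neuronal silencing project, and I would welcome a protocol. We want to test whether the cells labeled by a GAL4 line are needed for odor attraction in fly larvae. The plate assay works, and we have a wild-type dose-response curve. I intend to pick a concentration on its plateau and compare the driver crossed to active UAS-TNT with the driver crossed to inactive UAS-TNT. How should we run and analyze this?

That comparison alone could blame your neurons for a deficit that comes with the active TNT strain. The strain can apparently weaken attraction with no driver present, even after backcrossing and on the wild-type plateau. The cause is unproven, but an inactive line would not reproduce a leak of active protein, and normal crawling would not rule out a sensory defect. The evidence covers only one odorant and assay, so measure the bias in your own stocks.

1. Set up your two planned crosses, and also cross each TNT line to the background strain. Active TNT alone is the crucial addition.

2. Test the three control genotypes across a dilution series. Take the lowest concentration at which all show strong, comparable attraction, and commit to it before assaying silenced animals. Your intended dose can stay if the controls respond normally there. For propionic acid, 5% is a starting point to verify.

3. Assay all four genotypes side by side, using roughly 20 plates per genotype and 50 larvae per plate. Count the odor zone, O, and the solvent zone, S, and score each plate as (O − S)/(O + S).

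4. Use a two-way ANOVA with driver presence and TNT form as factors. In post-hoc comparisons, the silenced group must be lower than both active TNT alone and driver with inactive TNT. Give the specific effect and its confidence interval using (driver with active − driver with inactive) − (active alone − inactive alone).

5. Verify that attraction survives when an unrelated driver expresses active TNT. If you can, confirm the finding without TNT, perhaps with a receptor mutant.

Should the driverless active larvae be as impaired as the silenced ones, you have not shown that the cells matter. Until you have that control, describe any gap only as a genotype difference. Finally, limit your claim to the concentration you used, because another dose may recruit other pathways even when wild-type attraction looks identical.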